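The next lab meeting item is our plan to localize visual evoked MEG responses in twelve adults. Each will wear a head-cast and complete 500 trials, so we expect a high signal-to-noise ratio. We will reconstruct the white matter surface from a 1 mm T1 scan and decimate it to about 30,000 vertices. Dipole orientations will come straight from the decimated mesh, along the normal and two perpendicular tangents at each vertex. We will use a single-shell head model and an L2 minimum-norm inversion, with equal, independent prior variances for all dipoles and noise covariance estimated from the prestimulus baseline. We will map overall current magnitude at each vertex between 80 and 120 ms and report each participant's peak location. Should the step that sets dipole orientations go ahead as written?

The usual worry about taking orientations from a decimated mesh is that its normals can deviate substantially from those of the original cortical surface. With head-casts and 500 trials, coregistration error and noise may be small enough for such deviations to matter. However, that concern assumes each dipole is fixed along its normal, whereas you have three perpendicular dipoles per vertex.

Those three span every possible current direction, however the normal is tilted. An inaccurate normal therefore only rotates the local coordinate system, and the question becomes whether any later step depends on that rotation.

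The prior could, if it favored the normal over the tangents, as a loose orientation constraint does. Yours gives all three equal, independent variances, so the L2 penalty is identical in any orthonormal frame. The noise covariance is estimated at the sensors, and the single-shell model predicts the same field for the same physical current, so neither introduces a dependence.

The readout could also matter if you kept only the normal component. But overall magnitude, the square root of the summed squared components, is the length of the current vector, which rotation preserves. MEG's weak sensitivity to radial currents does not change this, because that direction is set by head geometry rather than by your choice of axes. Likewise, minimum norm's bias toward superficial sources may affect your peaks, but better normals would leave it untouched.

Yes, the orientation step should go ahead as written. I expect the same magnitude maps and peak locations, to numerical precision, as you would obtain with more accurate normals at the same vertices. I am very confident of this because it follows directly from the mathematics of the inversion you describe.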